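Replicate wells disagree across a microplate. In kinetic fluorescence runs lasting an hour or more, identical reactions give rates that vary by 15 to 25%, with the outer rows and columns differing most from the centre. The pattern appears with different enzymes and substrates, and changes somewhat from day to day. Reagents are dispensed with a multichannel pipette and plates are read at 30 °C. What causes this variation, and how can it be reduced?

This is an edge effect, most likely from uneven temperature, with evaporation adding to it over long runs. Outer wells warm faster when a room-temperature plate enters the reader, and enzyme rates commonly change by 5 to 10% per degree. They also dry faster, and both effects vary with the day's room conditions.

I would make these changes together:

1. Prewarm the buffer and the filled, covered plate at 30 °C for 15 to 20 minutes, ideally on a metal block. Let the reader equilibrate for half an hour, start with a small volume of the last reagent, and transfer the plate promptly.

2. Seal with optically clear film, after checking that it transmits your wavelengths. If the reader allows it, keep the top a degree or two warmer to prevent condensation.

3. Use 150 to 200 µL in a 96-well plate, and fill the outer ring with water instead of samples.

4. Scatter replicates and controls across the plate so that position cannot masquerade as a treatment effect.

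To identify the cause, read a plate containing the same concentration of fluorescent product in every well for an hour, weighing it before and after. A pattern that appears early and then settles suggests temperature, while one that keeps growing as the plate loses more than a few percent of its liquid suggests evaporation. A fixed pattern from the first read means dispensing or optics. Rotate the plate 180 degrees, and a dispensing error will move with the wells while an optical one stays with the reader. Stripes along rows or columns implicate the multichannel, so check tip seating and use reverse pipetting.

Dye can be less sensitive to temperature than an enzyme, so confirm the fix with a plate of identical reactions, aiming for a CV of about 5%. If the pattern persists, run everything at room temperature with the heater off, or use more enzyme and read for only 10 to 15 minutes.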